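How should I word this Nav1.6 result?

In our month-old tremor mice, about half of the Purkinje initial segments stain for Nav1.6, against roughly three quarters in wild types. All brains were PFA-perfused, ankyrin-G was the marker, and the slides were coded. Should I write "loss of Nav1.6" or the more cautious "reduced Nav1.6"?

Comparing coded PFA slides is standard, but PFA or a weak antibody can hide the channel unequally between genotypes, so neither phrase is justified yet. Your wild types should be nearly all positive, and better detection may erase the gap.

Fix new animals in 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0), and pilot a better antibody on controls. Do both, as their separate contributions are unknown. Ankyrin-G crowds the granule layer, so locate segments by their Kv1.2-positive pinceaux, checking that both genotypes have them. Then compare percentages per mouse.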